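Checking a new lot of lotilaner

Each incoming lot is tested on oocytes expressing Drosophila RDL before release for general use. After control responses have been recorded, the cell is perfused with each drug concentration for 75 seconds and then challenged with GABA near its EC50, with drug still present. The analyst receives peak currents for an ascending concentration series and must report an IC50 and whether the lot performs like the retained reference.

Lotilaner can enlarge a response when it arrives together with low GABA on receptors that have never met it. Here, every test follows 75 seconds in the drug, so that overshoot is not expected. Use the ordinary inhibition analysis.

1. Confirm that the control peaks are stable. A drifting baseline would be mistaken for a drug effect and would shift the fitted potency.
2. Check in the run log that all concentrations received the full preincubation and the same GABA challenge. Block takes time to develop, so unequal exposures would distort the curve.
3. Subtract the holding current from each peak. This leaves the current evoked by GABA.
4. Calculate the remaining response as 100 × peak in drug / last control peak. Normalizing within each oocyte removes differences in expression. Include the first drug response like any other, since it too followed preincubation.
5. Fit each cell with remaining response = 100 / [1 + (concentration / IC50)^h], where h is the Hill coefficient. A steadily falling curve suits these data. Make sure that the concentrations cover both plateaus, because otherwise the midpoint is poorly defined.
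6. Inspect the residuals and raw traces. If a response lies well above control, check for drift, leak or a solution error, as you would in any inhibition assay.
7. Average log IC50 across cells and compare it with the reference lot, tested in other oocytes from the same batch. Matching batches limits biological variation. Expect a value in the low tens of nanomolar, and apply the laboratory's usual acceptance limits.
8. Report the IC50 with its uncertainty, the GABA concentration and the preincubation time, so that others can reproduce it. This potency value answers the release question, and no separate onset experiment is needed.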